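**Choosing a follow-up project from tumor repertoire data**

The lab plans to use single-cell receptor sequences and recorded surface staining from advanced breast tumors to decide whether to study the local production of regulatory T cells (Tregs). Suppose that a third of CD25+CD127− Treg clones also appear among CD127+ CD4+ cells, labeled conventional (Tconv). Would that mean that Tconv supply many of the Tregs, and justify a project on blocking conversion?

In breast tumors, CD25+CD127+ CD4+ cells can resemble activated Tregs in gene expression and share clones with them. Labeling them Tconv can therefore raise the overlap on which this project would rest.

1. Reassign cells as CD25− Tconv, CD25+CD127− Tregs or CD25+CD127+ cells, because pooling hides which cells carry the shared clones.
2. Compare FOXP3, CCR8 and CTLA4 across these gates within each tumor, staining spare cells if necessary. A match to Tregs supports the description "Treg-like", and two peaks suggest a mixture. Count double-positive cells as conventional only if they match the CD25− cells.
3. Calculate each patient's shared Treg clones divided by all Treg clones, first against CD25− cells and then with double-positive cells added to Tconv. A clear change shows gate dependence, although substantial sharing can survive separation.
4. Do not read either fraction as a conversion rate. Double-positive cells could be converting Tconv, or established Tregs carrying some CD127, perhaps mixed with activated Tconv.
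5. Base the proposal on all three populations, and make testing conversion its first aim.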